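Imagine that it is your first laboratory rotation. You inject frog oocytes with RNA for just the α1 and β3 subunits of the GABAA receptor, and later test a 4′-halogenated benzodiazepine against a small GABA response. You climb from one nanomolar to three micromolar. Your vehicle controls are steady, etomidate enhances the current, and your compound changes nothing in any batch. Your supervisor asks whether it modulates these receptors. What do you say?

Check the subunits first. With only α1 and β3, there is no α–γ interface and therefore no classical benzodiazepine site. Had you included γ2, potentiation at that site might have concealed inhibition elsewhere, and you would repeat the curve in flumazenil to expose it. Here that potentiation cannot occur, so flumazenil has nothing to uncover.

Read the curve in the ordinary way. Divide the current with compound by the current with GABA alone, correct against your vehicle controls, and show confidence intervals. Tell your supervisor that you detected no modulation of α1β3 up to three micromolar.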